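Less urine after a concentrated milk drink looks, at a glance, like better rehydration. But I read that unabsorbed carbohydrate holds water in the bowel, and intake minus urine scores that water as retained. The drink's apparent advantage can vanish once stool is weighed. What I take from this is that an unnoticed share of a total, differing between treatments, can decide their ranking.

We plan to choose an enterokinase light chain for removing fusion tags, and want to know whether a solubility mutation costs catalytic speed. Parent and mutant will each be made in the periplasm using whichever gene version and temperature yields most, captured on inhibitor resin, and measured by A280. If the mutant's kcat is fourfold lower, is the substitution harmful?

Here is another total assumed to be wholly useful, whose useless share could vary with treatment. Resin-bound protein corresponds to retained water, and impaired molecules probably to the water in the bowel. Counting them lowers kcat, so I might discard a harmless substitution.

Fourfold wouldn't establish harm. The very same sequence can differ that much with codon usage and expression temperature, even after inhibitor resin, and the higher-yielding condition is often the slower one. I'll use one coding background and one temperature, chosen by the parent's specific activity, then remake the pair under a second condition to see whether their ratio holds.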